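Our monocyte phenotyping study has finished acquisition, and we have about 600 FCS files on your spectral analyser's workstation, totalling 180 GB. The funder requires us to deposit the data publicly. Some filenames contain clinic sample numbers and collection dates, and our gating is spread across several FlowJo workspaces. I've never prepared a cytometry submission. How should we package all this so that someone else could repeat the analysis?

I'd build one de-identified package of raw files, workspaces and a sample manifest, documented to MIFlowCyt, the cytometry reporting standard.

1. Back up everything and work on copies. Ask your data protection officer whether consent permits open release or requires controlled access.
2. Confirm the repository will take 180 GB. FlowRepository is the traditional choice, but check it is accepting submissions. BioStudies is a good alternative, while Zenodo's standard 50 GB limit is too small.
3. Export both raw and unmixed FCS files, with reference, unstained and gating controls, unmixing settings and instrument QC.
4. Assign new sample codes and keep the key privately. Scrub FCS keywords too, since $FIL, $DATE and vendor fields can retain identifiers. Script this, for example with flowCore in R, and check that event values are unchanged.
5. Apply your gates to the cleaned files, keeping one workspace per batch if needed. Workspaces also store old names and paths, so search them for identifiers. Include a gating PDF for people without FlowJo.
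6. Add a CSV linking each file to its coded donor, group, batch, controls and workspace, plus a README covering the panel, clones, protocol, software versions and exclusions. Include final statistics and checksums.

Try ten files first, and have a colleague reproduce your numbers on another computer before processing the rest.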